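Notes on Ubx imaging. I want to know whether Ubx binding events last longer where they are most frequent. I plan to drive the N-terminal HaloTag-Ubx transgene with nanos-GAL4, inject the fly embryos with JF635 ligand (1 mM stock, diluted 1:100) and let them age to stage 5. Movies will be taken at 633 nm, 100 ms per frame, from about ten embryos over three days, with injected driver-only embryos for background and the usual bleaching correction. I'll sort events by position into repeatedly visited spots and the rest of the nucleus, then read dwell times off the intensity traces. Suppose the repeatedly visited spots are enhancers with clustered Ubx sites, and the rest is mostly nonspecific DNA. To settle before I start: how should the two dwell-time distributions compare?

I start with the protein, made from maternally driven transcript and imported into nuclei. Could HaloTag disable it? An N-terminal tag is far from the homeodomain, and it would have to disrupt DNA recognition to erase this comparison. That seems unlikely, particularly if the spots really are enhancers with Ubx sites. Altered transcriptional activation would matter much less.

Next I follow the dye. The 10 µM solution is diluted further in the embryo, and some is lost to yolk, but free JF635 is largely dark and the driver-only embryos cover that background. Unlabelled Ubx simply goes unseen in both classes. Diffusing molecules blur at 100 ms, and the briefest nonspecific contacts are missed, so my background class retains only its longer events. That narrows the contrast without reversing it. Bleaching and drift out of focus likewise trim the longest events.

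Finally, light becomes a trace. At busy spots, overlapping visits could merge into one falsely long event. This requires labelled molecules to occupy a spot much of the time, so well-separated, single-step events would make it minor, and I can see that in the traces.

I expect overlapping distributions, with a larger long-lived fraction and a longer mean dwell at the repeatedly visited spots. Specific contacts and rapid rebinding among neighbouring sites both retain Ubx, whereas nonspecific events should mostly end within a few frames. The gap may be modest if the sites are weak, so I'll compare survival curves and treat the times as local residence, which can include several unresolved bindings.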